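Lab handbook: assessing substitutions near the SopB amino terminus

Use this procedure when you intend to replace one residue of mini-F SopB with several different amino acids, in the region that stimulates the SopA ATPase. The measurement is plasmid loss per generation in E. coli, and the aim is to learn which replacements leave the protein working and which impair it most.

1. Measure loss with each allele at its native locus. This gives natural stability, but poor ATPase stimulators look nearly normal here.
2. Also express each sopAB operon from the lac promoter on a pSC101 vector in a LacI-free host, alongside a mini-F carrying sopC but neither sopAB nor functional ccdB. With this separate supply, about tenfold native, poor stimulators raise loss hundreds of times while wild type stays stable.
3. Assay both arrangements in triplicate in M9 glycerol without mini-F selection, including wild-type and partition-free references.
4. Rank the replacements by the two-plasmid rates.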